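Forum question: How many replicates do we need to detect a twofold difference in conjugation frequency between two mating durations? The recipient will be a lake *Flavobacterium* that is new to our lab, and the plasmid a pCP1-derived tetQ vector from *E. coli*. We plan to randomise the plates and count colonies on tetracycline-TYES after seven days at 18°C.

Best answer: A power calculation assumes that the count measures your event. Anything that adds the same number of colonies to both groups pulls their ratio towards one, and replication cannot remove that bias.

Here the addition would be recipients growing without plasmid, which could make a better mating duration seem useless. In *F. psychrophilum*, tetracycline-TYES can yield hundreds of these by days 6–7, even with a plasmid-free donor, so such counts are no evidence of transfer. A gentamicin marker gives real transconjugants there in 3–4 days without the background. The leak is unexplained, and only a suspicion for your isolate.

Before fixing the sample size, pilot matings with and without plasmid, matching density, plate batch and incubation. Keep tetQ if the control remains clear and restreaked colonies yield plasmid. Otherwise try aac(6′)-aph(2″), starting at 10 µg/mL gentamicin, and repeat the test. Calculate your replicates from the variation in confirmed transconjugants per recipient.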